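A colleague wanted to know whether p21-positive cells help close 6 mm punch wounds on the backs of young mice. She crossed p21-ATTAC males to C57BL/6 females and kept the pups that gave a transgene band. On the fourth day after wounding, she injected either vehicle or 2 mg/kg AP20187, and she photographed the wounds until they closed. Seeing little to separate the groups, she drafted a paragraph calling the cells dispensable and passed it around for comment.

The usual approach is to take any carrier and wait for senescent cells to accumulate, but both choices favor a null result. Her cross produces no homozygotes, and one transgene copy probably supplies too little caspase at this dose. Her injection also came late. Wound edges make p21 from stored mRNA as early as 90 minutes after injury, and these cells appear to matter most before day 3. Without verified depletion, her result is inconclusive.

She should intercross carriers and identify homozygotes with a PCR that distinguishes the inserted from the empty locus. Repeating her regimen in homozygotes, alongside heterozygotes, will isolate the effect of copy number. The decisive cohort is then homozygotes given 2 mg/kg or vehicle shortly before wounding, with drug-treated wild types as controls. She should compare area relative to day 0 on days 1–3 and count cells stained for p21 protein at 24 hours, scoring dermis and epidermis separately.

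The evidence for this is limited and labs disagree, so her own counts must show which cells were removed.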